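A lipid anchor fastens many lamins, the proteins that line the nucleus, to the nuclear membrane. It can hold a mutant at the rim even when that mutant assembles poorly into the lamin meshwork, so the microscope shows an apparently healthy protein.

In mouse blood stem cell cultures, certain inhibitors that lower interferon signalling curb expansion in an albumin-free medium, yet seem inert in one containing albumin. Inflammatory cytokines possibly replace the lost signal there, although albumin might instead bind the drugs.

Both cases warn that an outcome can survive a real defect if something else supports it.

**Exercise**

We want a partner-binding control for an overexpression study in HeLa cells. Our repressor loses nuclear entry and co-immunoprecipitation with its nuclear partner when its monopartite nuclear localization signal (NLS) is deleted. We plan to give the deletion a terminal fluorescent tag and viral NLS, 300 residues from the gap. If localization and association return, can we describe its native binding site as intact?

**Solution**

The repair introduces something resembling what was removed, so association may now have a different support. The deletion corresponds to the lamin mutation or inhibitor, and the viral NLS to the anchor or cytokines. One basic motif possibly binds in place of the other, letting a damaged site pass as intact. The evidence is limited to one protein pair.

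Rescue, even from a distant position, therefore doesn't establish an import-only role. Nor can we just withdraw the support, as with the anchor, because import would fail too.

Return to wild type and align the motif to the four-residue NLS core. Change the third residue, which matters least to importin, to alanine and separately to a milder replacement. Add no NLS. Confirm localization, then co-immunoprecipitate alongside wild type and the deletion. A nuclear mutant that loses association implicates the motif beyond import. Retained association clears only those substitutions.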